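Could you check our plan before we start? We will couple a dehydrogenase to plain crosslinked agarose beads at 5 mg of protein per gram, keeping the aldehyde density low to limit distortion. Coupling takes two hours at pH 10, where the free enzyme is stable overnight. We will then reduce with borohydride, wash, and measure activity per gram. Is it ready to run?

Most people would query the alkaline buffer, but your enzyme tolerates it for far longer than two hours.

I looked harder at the sparse linkers, which leave protein facing mostly bare support. A support that offers many weak contacts can grip a protein and spoil its activity. On lignin, cutting aldehyde density can sharply lower recovered activity, probably because more hydrophobic backbone is exposed.

That explanation needs a hydrophobic backbone, however, and plain agarose is a hydrophilic polysaccharide. The space between your aldehydes offers no greasy surface for the enzyme to spread on, so your reason for limiting attachment points holds. Keep the density low, couple for two hours, reduce, wash and assay as planned.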